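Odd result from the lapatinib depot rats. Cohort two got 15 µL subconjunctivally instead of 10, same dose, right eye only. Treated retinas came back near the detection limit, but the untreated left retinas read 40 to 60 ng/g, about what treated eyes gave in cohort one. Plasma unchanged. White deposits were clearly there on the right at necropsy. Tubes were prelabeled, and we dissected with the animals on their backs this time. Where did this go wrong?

Most likely the left and right eyes were swapped at dissection. Turning a rat onto its back reverses which side each eye is on from your view, so the usual routine puts each into the wrong prelabeled tube. That would give exactly this mirror image of cohort one, with unchanged plasma. The deposits confirm that you dosed the right side, and neither the extra 5 µL nor systemic transfer would put more drug in the opposite retina.

I'd check in this order:

1. Test for a dissection swap using any leftover sclera, choroid or eyecups collected with the retinas. Deposit, an injection mark or high lapatinib in the "left" tissues would be strong confirmation. Also have the dissector show which eye went into which tube on a supine rat, before explaining why.

2. If those tissues are correctly sided, look for a later swap, such as a reversed rack during homogenization or a mismatch between the plate map and run list. Reassay a few pairs from the original tubes. If the right ones now read high, the error was downstream and you can rerun the set.

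3. If no eye tissue remains but you kept the carcasses, any distinguishing record, such as dissection photos or collection order, may help establish which side came out first.

If you get independent evidence of a consistent swap, reassign the samples, keep the original records and document the deviation. The result would then suggest that 15 µL delivers about as much as 10. If the concentrations are your only evidence, report the cohort as a suspected swap and repeat a few animals before relying on that comparison.

Next time, mark the treated side while the rat is still prone, and always remove that eye first with only its tube open. Have someone match the deposit to the label as the eye comes out.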